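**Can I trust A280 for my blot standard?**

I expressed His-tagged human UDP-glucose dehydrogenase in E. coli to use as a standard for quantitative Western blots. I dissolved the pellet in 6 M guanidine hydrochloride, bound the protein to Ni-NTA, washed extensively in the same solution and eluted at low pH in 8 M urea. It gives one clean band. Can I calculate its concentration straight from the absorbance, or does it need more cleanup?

**Best answer**

An A280 reading includes everything that absorbs there, including any nucleotide bound to the protein. That matters when this enzyme is purified in its folded state from E. coli, because it holds on to the inhibitor UDP-4-keto-xylose through ordinary washes and dialysis. Those preparations are stripped on the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.

Your protein, though, was washed extensively in 6 M guanidine. The ligand is held noncovalently and needs a folded pocket, so it was released and washed away. You have no need for borate, and the usual calculation applies.

Spin the sample to remove particles, and blank the instrument with the same batch of elution buffer. Dilute in that buffer until A280 is between about 0.1 and 1. Calculate molarity as A280 × dilution factor/(ε × path length in cm), using the extinction coefficient predicted for your tagged construct. Multiply by its molar mass to get mg/mL, and prepare a dilution series within your blot's linear range.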